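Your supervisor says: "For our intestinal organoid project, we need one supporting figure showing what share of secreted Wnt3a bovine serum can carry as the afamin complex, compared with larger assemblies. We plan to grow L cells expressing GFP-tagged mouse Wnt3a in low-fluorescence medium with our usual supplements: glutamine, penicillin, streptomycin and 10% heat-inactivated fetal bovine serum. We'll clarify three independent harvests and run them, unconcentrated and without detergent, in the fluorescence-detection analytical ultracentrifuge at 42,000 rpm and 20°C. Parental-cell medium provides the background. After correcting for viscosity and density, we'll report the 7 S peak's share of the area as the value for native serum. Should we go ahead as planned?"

The measurement has to resolve the complex, distinguish it from background and represent the serum named in the figure. Resolution is reasonable. GFP-Wnt3a bound to afamin should have a mass of roughly 140 to 150 kDa, consistent with about 7 S, and 42,000 rpm is suitable for separating it from moderately larger assemblies. Avoiding concentration and detergent limits artificial aggregation and disruption of lipid-dependent binding.

Serum fluoresces, notably through bilirubin bound to albumin, but albumin sediments near 4.5 S and the parental-cell medium measures that contribution. Viscosity and density corrections deal with the main solvent effects on peak position. The GFP tag may influence partitioning, which is acceptable in a supporting figure labelled as tagged Wnt3a.

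The remaining issue is that the cells receive heat-inactivated serum, whereas the result is to describe native serum. Heat inactivation, usually 30 minutes at 56°C, can unfold or aggregate susceptible proteins and alter lipoproteins. Here those components are the subject of the experiment, because the 7 S share depends on how much functional afamin competes with other carriers and with Wnt self-association. Damage to afamin could lower the share, while damage to competing carriers could raise it. Active Wnt3a medium is commonly made with heated serum, which suggests that carrier activity survives but does not show that the proportions do. Neither background subtraction nor three harvests would reveal such a shift, since every sample shares the treatment.

How much bovine afamin tolerates this heating is uncertain, and the effect could be small. However, L cells do not need heat-inactivated serum, so removing the assumption costs almost nothing.

As planned, the experiment risks assigning a heated-serum value to native serum. It should go ahead with unheated serum for both the expressing and parental cultures, with the share reported for GFP-Wnt3a in 10% of that serum.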